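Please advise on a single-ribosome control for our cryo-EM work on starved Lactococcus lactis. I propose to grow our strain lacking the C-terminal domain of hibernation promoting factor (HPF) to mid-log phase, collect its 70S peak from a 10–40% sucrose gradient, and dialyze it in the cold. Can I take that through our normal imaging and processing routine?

Yes, you can. The time for extra care is when the cells make intact long-form HPF. In at least one such L. lactis strain, the purified and dialyzed 70S fraction displays many 100S dimers on grids, even after a mid-log harvest. Material from those cells needs a dimer count before it can serve as a control.

Your strain lacks the C-terminal domain, which HPF needs to join two ribosomes. It therefore cannot make these dimers, and you need neither a dedicated count nor a second gradient to exclude them.

Collect the center of the 70S peak to limit free subunits, and dialyze into the buffer used for your starved samples so that conditions match. Make your ordinary check of ice quality and particle density. Some ribosomes will touch by chance, and you can dilute the sample if crowding hampers picking. Then pick automatically with a box sized for one ribosome, discard junk and loose subunits during classification, and refine. Use the resulting map as your monomer control.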